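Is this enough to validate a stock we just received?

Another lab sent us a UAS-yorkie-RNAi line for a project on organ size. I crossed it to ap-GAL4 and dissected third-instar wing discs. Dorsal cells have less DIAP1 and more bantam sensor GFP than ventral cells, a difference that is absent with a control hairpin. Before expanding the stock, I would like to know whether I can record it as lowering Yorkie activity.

Best answer: Record the line as reducing Yorkie activity, and quantify the images you already have. Draw comparable dorsal and ventral regions in the pouch, staying clear of the compartment boundary and any dying cells. Subtract background, calculate a dorsal-to-ventral ratio for each marker in each disc, and compare with the control hairpin. You are looking for a lower DIAP1 ratio and a higher GFP ratio, since the sensor brightens when bantam activity drops.

The time to distrust this pair of markers is when you have driven TOR upward, for example by expressing Rheb or removing Tsc1. Both can then decline with no detectable loss of Yorkie function, possibly as part of a response that promotes cell death. In that setting you would need transcriptional reporters, and perhaps enhancer binding measurements, to identify the cause.

Your hairpin targets yorkie itself, and the cross includes no TOR manipulation. Reduced output from two established targets is just what a working knockdown should produce. Save the measurements with the stock record and expand the line.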